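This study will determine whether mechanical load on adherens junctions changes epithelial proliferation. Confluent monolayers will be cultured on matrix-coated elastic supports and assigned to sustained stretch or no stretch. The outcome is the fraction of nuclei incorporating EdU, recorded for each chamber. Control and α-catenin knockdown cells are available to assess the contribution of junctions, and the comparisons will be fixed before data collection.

The primary comparison will use stretched and static cultures that both receive FAK inhibitor from two hours before stretch onward. Stretch can activate growth-promoting FAK despite scant focal adhesions, so an untreated comparison could miss junctional inhibition.

We will compare log(stretched/static EdU fraction) across at least four experiments for vehicle, inhibitor alone, and inhibitor with each knockdown. Suppression that emerges under inhibition and disappears with α-catenin knockdown will support masking. Since published findings are inconsistent, we will test both directions and verify that stretch increases FAK phosphorylation and the inhibitor blocks the increase.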